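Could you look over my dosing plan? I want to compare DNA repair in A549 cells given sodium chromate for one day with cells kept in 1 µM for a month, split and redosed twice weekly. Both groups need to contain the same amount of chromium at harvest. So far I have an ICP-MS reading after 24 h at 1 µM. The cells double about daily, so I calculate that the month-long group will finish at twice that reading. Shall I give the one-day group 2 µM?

That dose could leave your one-day cells with roughly six times too much chromium, confounding duration with burden. In passaged A549 cultures, chromium can settle near one third of its 24 h value, despite redosing and slower growth.

Run the long exposure for two weeks first, measuring weekly to confirm a plateau. Subtract untreated background, then multiply your 1 µM test dose by the chronic burden divided by the 24 h burden. Expect about 0.35 µM. The evidence is limited, so test 0.1–1 µM at matching harvest density and interpolate.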